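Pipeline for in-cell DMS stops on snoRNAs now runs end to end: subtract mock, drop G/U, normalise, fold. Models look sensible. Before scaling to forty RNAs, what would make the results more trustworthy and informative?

The biggest gain will come from testing against known structure and measuring reproducibility, since folding programs return sensible-looking models from almost any input.

1. Run three biological replicates on a few RNAs. Aim for per-nucleotide correlations around 0.9, and set a coverage cutoff where agreement falls away.
2. Benchmark on U1 or 5.8S from the same samples. Check that reactivity separates paired from unpaired accessible A/C, and that a one-nucleotide offset is handled correctly.
3. Keep G/U in the reported profile, but pass them to the folder as missing data, never as zero, along with the primer site. Widespread signal above mock flags overtreatment, degradation or misregistration. Isolated, reproducible U stops may be pseudouridines, which can be more DMS-reactive than ordinary U. This may not hold in every RNA, so check known sites and map with the carbodiimide CMCT before crediting modification or unusual structure.
4. Confirm single-hit conditions with a short dose series, correct for polymerase drop-off, and normalise A and C separately.
5. Probe deproteinised, refolded RNA alongside. In cells, core proteins and target pairing protect bases that the program will force into intramolecular helices, so the difference is both a safeguard and your most informative result.
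6. Fold with and without the data, report pairing probabilities or bootstrap support, and compare with Rfam. Check for the kink-turn in C/D RNAs and the two hairpins in H/ACA RNAs.

If you only add two things, choose replicates and the deproteinised comparison. For the shortest snoRNAs, where the primer hides much of the molecule, consider DMS-MaPseq with a ligated 3′ adapter.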